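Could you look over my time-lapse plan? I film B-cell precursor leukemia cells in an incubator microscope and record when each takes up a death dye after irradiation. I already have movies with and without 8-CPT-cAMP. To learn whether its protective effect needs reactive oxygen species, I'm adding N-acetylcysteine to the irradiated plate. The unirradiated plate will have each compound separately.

Use 100 μM ascorbate, added an hour before the agonist, and film unirradiated wells containing both compounds beside vehicle and each alone. N-acetylcysteine and 8-CPT-cAMP are tolerated separately but together cause heavy apoptosis in these cells, apparently independently of scavenging. Your controls would look healthy, and you would mistake that killing for evidence that protection needs reactive oxygen species. Watch the unirradiated combination through 24 hours first. If it kills clearly more than either compound, change scavengers, because subtracting its death curve cannot restore the interpretation.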